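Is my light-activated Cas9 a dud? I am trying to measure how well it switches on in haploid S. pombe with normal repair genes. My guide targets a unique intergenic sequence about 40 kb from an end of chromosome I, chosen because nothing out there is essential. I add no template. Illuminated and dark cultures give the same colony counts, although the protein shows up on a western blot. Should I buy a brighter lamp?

Nothing essential lies beyond your cut, so cells can afford to lose that tip. Degradation can run tens of kilobases inward to a repeat that recombines to supply a new end, letting nearly every cut cell survive. Retarget to an internal locus such as lys1, between essential genes and without nearby flanking direct repeats. Confirm killing with ordinary Cas9, then divide illuminated by dark colony counts, normalized to a no-target control. Rescue at your particular end is only plausible, so check by mapping several survivors with PCR at intervals inward.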